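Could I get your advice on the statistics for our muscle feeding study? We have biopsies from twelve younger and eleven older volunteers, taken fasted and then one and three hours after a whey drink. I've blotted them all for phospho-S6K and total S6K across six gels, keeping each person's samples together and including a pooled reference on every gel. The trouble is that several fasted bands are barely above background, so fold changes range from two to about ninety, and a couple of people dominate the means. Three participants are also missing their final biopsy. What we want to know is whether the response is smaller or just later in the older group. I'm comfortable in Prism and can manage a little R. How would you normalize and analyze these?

I'd drop the fold changes and analyze log-transformed signals in a mixed model, with fasted as one of three time points. Dividing by near-background bands is what produces your extreme values.

1. Divide phospho-S6K by total S6K, then by that gel's pooled reference ratio, and take log2.
2. Keep the faint bands. Set any below your detection limit to half that limit, and check that other reasonable values give the same conclusion.
3. In Prism, fit a mixed-effects model with age, time and their interaction, using the Geisser-Greenhouse correction. This retains the three incomplete participants, assuming their biopsies are missing for reasons unrelated to their response. To adjust for gel in R, use `lmer(y ~ age * time + gel + (1|id))`, with time and gel as factors.
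4. Compare the groups at one hour, at three hours, and on the change between them (easiest with emmeans), reporting confidence intervals and Holm-adjusted p values. These contrasts avoid the noisy baseline.

A smaller response predicts lower values in older people without later catch-up. A delay predicts lower values at one hour that hold or rise while the younger group's fall. Plot everyone's trajectory, and acknowledge that two fed biopsies can miss the true peak.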